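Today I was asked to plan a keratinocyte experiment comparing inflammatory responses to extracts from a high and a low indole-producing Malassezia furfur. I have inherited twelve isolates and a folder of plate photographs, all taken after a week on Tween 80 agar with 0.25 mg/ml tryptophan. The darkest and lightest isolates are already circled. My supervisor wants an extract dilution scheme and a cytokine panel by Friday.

Ordinarily I would take the circled pair on trust, but a light Tween 80 plate at this dose may hide a perfectly good producer. My supposed negative extract could be full of indoles. Making tryptophan the nitrogen source is only part of the requirement, because a separate carbon source and sulfate or sulfide also favour pigment, and strains respond differently.

So choosing the pair comes first. I will plate all twelve on mDixon made without peptone, at 0, 0.1, 0.25 and 0.5 mg/ml tryptophan and 30 °C. I will photograph them on days 4 and 8 beside uninoculated plates and rank them before the colour saturates.

The step I must not skip is moving the light ones to glucose minimal medium with salts, sulfate and lipids for about ten days. Any that darken are disqualified as my low strain.

For the finalists, I will follow broth cultures for a week and divide blank-corrected supernatant OD400 by culture OD600. Since pale cultures can still contain indoles, I will also compare aryl hydrocarbon receptor reporter activity with and without tryptophan.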